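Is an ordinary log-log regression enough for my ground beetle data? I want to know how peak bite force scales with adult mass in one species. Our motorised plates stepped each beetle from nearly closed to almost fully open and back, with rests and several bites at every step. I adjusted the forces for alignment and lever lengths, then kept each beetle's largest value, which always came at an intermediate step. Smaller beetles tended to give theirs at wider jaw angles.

Bite force depends on opening angle, because muscle fibre length and jaw leverage both change as the jaw rotates, and the most favourable angle can differ with body size. That causes trouble when each animal bites at just one spacing. Different sizes then deliver different fractions of their peak, and correcting them with a single curve can move the exponent in the wrong direction. Such data need an optimum estimated for each size class.

Your plates, however, took every beetle through its range, and each maximum had weaker bites on either side. You already hold each individual's peak. The wider angles in your smaller beetles are worth reporting, but they introduce no bias, since those beetles were measured where they bite hardest, just as the large ones were.

So yes, go ahead. Your forces are already standardised for geometry, and they need no force-angle model. Regress log peak force on log mass with one point per beetle, inspect the residuals as usual, and give the slope with its confidence interval.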